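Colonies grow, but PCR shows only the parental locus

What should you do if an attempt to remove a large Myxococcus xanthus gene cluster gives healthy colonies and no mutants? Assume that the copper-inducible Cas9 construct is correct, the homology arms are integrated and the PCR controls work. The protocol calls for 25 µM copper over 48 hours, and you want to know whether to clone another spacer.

An all-parental screen arises when deletions are absent or too rare to find under the induction used. Cloning another spacer straight away can waste a usable guide, since some respond to a short, much stronger induction.

Regrow the strain without copper. Add 200 µM for about 4 hours, even though continuous exposure to roughly 35–45 µM nearly stops growth. Plate liberally without copper and count survivors. Test around 300 colonies by PCR, expecting about 1–2% deletions if the guide responds. Run uninduced and mildly induced portions of the same preculture alongside, and repeat before trusting a small difference.

Is this sure to work? No. Some guides fail under both schedules, and rescue rests on a small number of deletion colonies at the myxovirescin cluster alone. Your side-by-side cultures will show whether it helps at your target.

When survival is too low for a proper screen, cut the exposure time or concentration. When survival is adequate and deletions increase, use the pulse. When survival is adequate and everything is still parental, clone new spacers at more than one position.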